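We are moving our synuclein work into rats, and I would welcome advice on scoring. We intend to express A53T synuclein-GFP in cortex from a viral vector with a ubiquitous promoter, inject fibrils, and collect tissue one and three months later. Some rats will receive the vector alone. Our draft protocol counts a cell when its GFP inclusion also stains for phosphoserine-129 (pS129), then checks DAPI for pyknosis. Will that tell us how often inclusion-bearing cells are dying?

It may give too low a figure. In seeded mouse cortex strongly overexpressing this construct, a small subset of GFP inclusions can lack pS129, often in pyknotic cells. Treat that as something to look for in your rats, starting with a few sections per animal.

1. Set GFP intensity and compactness thresholds on the vector-only rats. Call inclusions in seeded tissue with the pS129 channel hidden.

2. Score pS129 and nuclear shape for every cell you called.

3. Calculate each rat's pyknotic fraction with and without the pS129 requirement. The requirement lowers it by q(a − b), where q is the share of cells with negative inclusions, a is their pyknosis rate and b is the rate among positives. Even a small q matters when a is high and pyknosis is otherwise rare.

4. Test the negatives with an amyloid dye spectrally separate from GFP and DAPI, and see whether they sit inside microglia or other engulfing cells. Counting objects that fail these tests could inflate your estimate.

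5. Identify the hosts with NeuN, GFAP and Iba1. In those mice, about half of inclusions are neuronal before 50 days and about 90% are astrocytic afterwards. Median survival with an inclusion is about a week for neurons and over 80 days for non-neuronal cells. Your vector and species may give different numbers, but your sections will also miss cleared cells. A low pooled fraction at three months could therefore coexist with heavy neuronal loss.

6. Report both estimates by cell type and month, with unconfirmed negatives listed separately.

If the estimates agree, keep your draft rule. If the negatives raise the estimate, bind dye and are not engulfed, try defining inclusions by GFP morphology and recording pS129 afterwards. Finish this pilot before scoring the whole cohort.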